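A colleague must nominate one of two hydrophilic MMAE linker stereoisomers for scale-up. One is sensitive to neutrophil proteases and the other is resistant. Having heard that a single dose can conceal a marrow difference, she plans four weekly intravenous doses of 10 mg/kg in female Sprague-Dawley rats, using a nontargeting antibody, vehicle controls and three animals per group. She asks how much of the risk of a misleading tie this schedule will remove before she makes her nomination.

For this system, the schedule deals with the tie that a single dose produces. Expect conjugates that both look close to vehicle at one week to end up far apart, with marked marrow depletion from the sensitive linker and minimal depletion from the resistant one. Cumulative injury from cleavage by neutrophil proteases is the likely explanation, but the schedule works whether or not that is right.

She needs the right readouts to get the benefit. With injections on days 1, 8, 15 and 22, she should count neutrophils and reticulocytes on days 23 and 29, then grade myeloid and erythroid cellularity in sternum and femur on day 29. Loading, plasma binding and antibody exposure should be similar. Three animals can show an effect this large, and five or six would be safer.

That confidence rests on one stereoisomer pair on a nontargeting antibody in rats of her strain and sex, so an eventual targeted product needs its own check. The plan should go ahead, with the nomination made once the terminal histology is read.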